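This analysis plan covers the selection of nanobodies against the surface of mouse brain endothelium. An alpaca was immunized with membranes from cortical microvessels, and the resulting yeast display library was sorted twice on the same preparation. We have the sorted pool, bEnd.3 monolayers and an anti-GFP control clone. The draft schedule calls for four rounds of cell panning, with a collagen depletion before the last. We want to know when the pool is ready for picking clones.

Declaring success once recovery exceeds the anti-GFP control would count extracellular matrix binders as cell binders. Microvessel membranes can carry matrix and monolayers deposit it, so such clones may be the majority. One late collagen depletion would probably miss most of them, because collagen lacks most matrix antigens.

We will therefore subtract on bEnd.3 matrix in every round, starting with the first. Nearly confluent cultures will receive a tolerated dose of 500 kDa dextran sulfate for 4–6 days, then be decellularized without enzymes and checked for retained matrix.

Induced yeast will rock on blocked matrix for two hours at 4°C in PBS with 1% BSA. Unbound yeast and two washes will move to live cells for two hours. After three washes, we will count yeast from both substrates by plating and regrow only the cell fraction.

Recovery is yeast recovered divided by yeast applied to that substrate. Picking begins when cell recovery far exceeds both matrix recovery and control recovery. Because support for this approach is limited, each clone will be retested on both substrates.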